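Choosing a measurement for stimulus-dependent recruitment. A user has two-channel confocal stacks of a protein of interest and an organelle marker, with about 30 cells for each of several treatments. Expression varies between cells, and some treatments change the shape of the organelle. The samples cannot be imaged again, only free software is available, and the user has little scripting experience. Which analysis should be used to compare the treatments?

Draw line profiles across organelles in each treatment. If the channels' peaks coincide, measure enrichment per cell: the protein's mean intensity inside an organelle mask divided by its mean in the cytoplasm, after background subtraction. This ratio largely cancels expression differences. Pearson's and Manders' coefficients are poorer choices because both can shift with organelle shape or area alone.

CellProfiler does this without scripting. Outline the cells, exclude nuclei, and segment the organelle from the marker channel only, starting with Otsu thresholding. Take the cytoplasmic reference well away from the mask, since protein recruited into a surrounding band can make a gain look like a loss. Analyze slices or a consistently chosen plane, since maximum projections create false overlap. Fiji is easier if cells need outlining by hand.

Protein arriving on vesicles can sit beside the organelle, where all three measures may miss it. If any treatment shows this, measure puncta-to-organelle distances in every condition with Fiji's DiAna plugin, shuffling puncta within the same region to control for crowding.

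Check masks from every treatment before fixing the settings, and exclude saturated cells. Plot your measurement against total expression, and report organelle size too, because blur lowers the apparent enrichment of small fragments. If segmentation fails, use blinded scoring supported by line profiles.

Show every cell, but run statistics on independent experiment means, using ANOVA with experiment as a block and Dunnett's comparisons against the control. If all the cells came from one experiment, report effect sizes descriptively.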